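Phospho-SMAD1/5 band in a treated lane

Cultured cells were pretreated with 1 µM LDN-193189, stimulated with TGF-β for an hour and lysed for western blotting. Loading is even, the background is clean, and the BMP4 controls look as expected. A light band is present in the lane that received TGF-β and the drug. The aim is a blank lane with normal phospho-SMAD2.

Keep the LDN-193189 and add 0.125–0.25 µM SB-431542. Fresh stock is unlikely to help, because even fully active LDN-193189 at this dose blocks BMP4 completely and TGF-β only partially. The leftover phosphorylation may come from TGFBR1 acting on SMAD1/5 docked at inhibited ACVR1, although this is unconfirmed. Adjust the SB-431542 for your line, stopping as soon as the band matches unstimulated cells, and check that phospho-SMAD2 stays close to its level with TGF-β alone. Avoid the standard 10 µM dose, which eliminates both signals.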